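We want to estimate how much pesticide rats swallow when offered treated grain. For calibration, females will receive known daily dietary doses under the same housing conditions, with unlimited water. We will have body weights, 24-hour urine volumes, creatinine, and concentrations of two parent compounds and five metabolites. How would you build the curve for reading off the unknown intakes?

You have several ways to adjust for a disturbance that may already be small. Each extra measured term carries uncertainty into a calibration, and it earns its place only by cancelling more variation than it supplies.

For you, that disturbance is how watery the urine is. Keeping the rats alike and pooling a day's output probably removes much of it. Multiplying by volume then brings in collection losses while doing nothing about individual absorption or metabolism. Your intake estimates could become less precise just when you believed you had sharpened them.

Amount excreted can track dose worse than concentration for most of a mixed panel in such rats. Don't assume that the polar metabolites are limited by dilution either. On the sparse evidence available, some lose and others gain roughly 0.01 to 0.06 in R². Creatinine adjustment also changes little.

Build the curves on concentration first, and make sure they don't level off at the top. Check whether volume depends on dose, then fit amount in the same animals, adding amount per kilogram if doses are per kilogram and weights differ. Bootstrap within dose groups, analyte by analyte, and keep each concentration curve unless its rival is convincingly better.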